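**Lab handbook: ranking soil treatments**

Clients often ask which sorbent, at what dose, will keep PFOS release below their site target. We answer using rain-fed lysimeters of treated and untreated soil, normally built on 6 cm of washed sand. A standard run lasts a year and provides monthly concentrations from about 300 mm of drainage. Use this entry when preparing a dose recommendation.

1. Budget about 65 mm of drainage per centimetre of drained sand, because its air-water interfaces retain PFOS. Our bed needs roughly 390 mm, so inadequate doses could look successful.
2. Omit or shrink the bed until the delay is under a tenth of expected drainage, so that samples reflect the treatment.
3. Run PFOS and bromide through the base at realistic unsaturated flow, since the allowance could be off severalfold.
4. Before recommending doses, extract any bed with its pore water and add that PFOS to the leachate total, because it escaped the treatment too.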